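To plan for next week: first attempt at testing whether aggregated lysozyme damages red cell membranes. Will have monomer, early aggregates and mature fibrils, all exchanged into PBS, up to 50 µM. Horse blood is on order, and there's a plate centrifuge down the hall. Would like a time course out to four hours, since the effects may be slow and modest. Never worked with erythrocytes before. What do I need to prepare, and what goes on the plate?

I'll incubate each preparation with 1% washed horse cells at 37 °C and measure released hemoglobin, using a separate plate for each time point.

1. I need PBS, bovine serum albumin (BSA), Triton X-100, V-bottom and flat-bottom 96-well plates, seals and a plate reader. The blood should be refrigerated, never frozen, and used within about a week.
2. I'll prepare each protein at 100 µM in monomer equivalents, allowing about 2.5 mL each, and keep the exchange buffer for the buffer and BSA controls. Early aggregates keep changing, so I'll make them last and check them by ThT and DLS on the day.
3. That morning, I'll spin 2 mL of blood at 800 g for five minutes, remove the plasma and white layer, and wash in PBS at least three times until the supernatant is colorless. Then 0.5 mL of packed cells made up to 25 mL gives a 2% stock.
4. Each well gets 100 µL of cells and 100 µL of sample, giving 50, 25 and 12.5 µM in triplicate. Horse cells settle quickly, so I must swirl between additions.
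5. Every plate also needs six buffer controls, three wells of 0.1% Triton, and each protein dose without cells to catch scattering. My zero is BSA at each dose, because washed cells can lyse in plain PBS and protein can protect them, hiding a modest effect. BSA is much larger than lysozyme, so I'll match both molarity and mass, in duplicate. The outer wells get PBS against evaporation.
6. At 0, 1, 2 and 4 hours, I'll spin one sealed plate at 1,000 g for five minutes, transfer 100 µL without touching the pellets, and read at 415 nm, subtracting 700 nm. Triton supernatants will probably need diluting tenfold.
7. Percent hemolysis is 100 times (sample minus BSA) divided by (Triton minus BSA), using that plate's controls and correcting for dilution and protein background. I'll report buffer alone separately.

A controls-only rehearsal should show under about 2% lysis in the BSA wells at four hours. If fibrils stay suspended, I'll respin the supernatants hard in tubes. If nothing lyses, I'll check for clumping or shape changes under the microscope, and I'll repeat any effect with fresh blood and aggregates. A small excess over BSA could just be weaker protection, so I'll also check it against dose, monomer and a second inert protein.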